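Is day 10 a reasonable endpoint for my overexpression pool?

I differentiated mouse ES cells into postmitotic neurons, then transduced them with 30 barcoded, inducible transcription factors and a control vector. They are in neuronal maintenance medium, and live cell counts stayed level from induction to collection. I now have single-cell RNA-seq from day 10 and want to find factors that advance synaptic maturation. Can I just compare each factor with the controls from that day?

Yes, that comparison fits your experiment.

Late collection causes trouble when you screen dividing ES cells for pluripotency exit in serum/LIF. There, powerful factors act within a day, after which their cells proliferate less, die more, and get outgrown. That is why those pools should be sampled at around 24 hours.

Your cells were already postmitotic at induction, and their numbers held steady. Nothing is outgrowing the responders, and there is no appreciable loss through death. Maturation also takes time, so day 10 is a sensible endpoint.

Filter and normalize as usual, assign the barcodes, and leave the 30 introduced genes out of the scoring. Give each neuron a score from a synaptic maturation gene set chosen in advance. Compare each factor with the same-day controls, correct for multiple testing, and confirm that the genes move toward the mature state. Show cell counts with the effect sizes, and check agreement between independent cultures. Then test your leading candidates individually with a functional readout such as electrophysiology.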